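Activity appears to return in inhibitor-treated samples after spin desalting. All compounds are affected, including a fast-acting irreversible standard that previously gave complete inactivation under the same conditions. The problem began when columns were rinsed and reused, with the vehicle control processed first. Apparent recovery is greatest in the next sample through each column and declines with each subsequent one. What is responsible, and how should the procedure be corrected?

The cause is almost certainly carryover of active enzyme from the vehicle control. Some protein remains in the resin and frit after rinsing and elutes with later samples, which explains both the declining pattern and the apparent recovery of the irreversible standard.

The procedure should be corrected as follows.

1. Use a new column for every sample, including each control, with fresh collection tubes.
2. Equilibrate with three washes of assay buffer, and keep to the manufacturer's load volume and spin settings, since overloading lets free inhibitor through.
3. Include vehicle and irreversible controls in every run, and normalise activity to recovered protein.
4. Desalt an inhibitor-only sample and add its eluate to fresh enzyme to verify compound removal.

To confirm the cause, pass vehicle-treated enzyme through a column, rinse as before, then load plain buffer and assay the eluate. Any activity above the substrate blank demonstrates carryover. If the standard still recovers on new columns, check the buffer and substrate for enzyme contamination, and verify complete inactivation before desalting with a fresh inhibitor stock.

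Results from reused columns should be discarded, because the carryover varies too much to subtract. If columns are scarce, preincubate concentrated enzyme with inhibitor at ten times its IC50 and dilute 100-fold into substrate instead.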